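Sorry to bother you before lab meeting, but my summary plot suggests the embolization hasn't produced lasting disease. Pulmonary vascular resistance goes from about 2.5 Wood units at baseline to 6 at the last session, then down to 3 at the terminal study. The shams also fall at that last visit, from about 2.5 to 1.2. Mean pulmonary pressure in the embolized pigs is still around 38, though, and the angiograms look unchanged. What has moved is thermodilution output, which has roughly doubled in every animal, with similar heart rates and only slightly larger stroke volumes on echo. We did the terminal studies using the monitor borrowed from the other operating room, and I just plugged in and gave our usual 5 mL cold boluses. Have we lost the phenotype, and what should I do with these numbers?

Your phenotype is very probably intact. The borrowed monitor was most likely set for 10 mL injections, so your 5 mL boluses would read as double the output and halve the calculated resistance. That explains the shams too.

Check its injectate volume, temperature setting and catheter computation constant. If they confirm a mismatch, multiply each output by the correct constant divided by the one used, then recalculate resistance. Expect about 6 Wood units in embolized pigs and 2.4 in shams. Keep the originals and document the correction.

If the settings are gone, compare both monitors in your next animal, or rely on pressures and echo outputs. For lab meeting, show the pressures and mark terminal resistance as provisional, pending the monitor check.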